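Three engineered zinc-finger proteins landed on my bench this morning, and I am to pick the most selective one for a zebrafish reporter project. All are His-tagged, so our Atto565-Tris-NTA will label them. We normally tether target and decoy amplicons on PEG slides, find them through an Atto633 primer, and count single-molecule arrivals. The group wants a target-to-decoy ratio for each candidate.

A good candidate will rarely visit the decoy, so even a few false arrivals could wreck its ratio. Atto633 could supply them, since it is reported to attract this very protein label. They would fall on the amplicons, beyond the reach of blank-area subtraction. PEG should not stop two dyes touching, and a bleached dye is still attached.

So I need a new primer, with a restriction site some six bases from the labeled 5′ end. The enzyme must cut nowhere else and spare the binding region and its flanks.

My running order will be to load and gently map target, then decoy, with reference beads in view. Next comes digestion in place, in darkness, timed from a pilot against buffer alone. I will rinse, realign on the beads and drop any spots still red. Protein goes in last, with the camera running, and I count at the remembered positions.

How much this matters is unknown, as the observation was only qualitative. Cut and uncut decoys, each challenged with free label and labeled protein, will tell me whether to keep digesting.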